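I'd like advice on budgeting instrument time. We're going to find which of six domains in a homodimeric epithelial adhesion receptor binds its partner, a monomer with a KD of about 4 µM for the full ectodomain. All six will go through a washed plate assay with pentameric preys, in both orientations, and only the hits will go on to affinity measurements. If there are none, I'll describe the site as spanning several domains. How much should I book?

Book enough surface plasmon resonance time for all six domains and the full ectodomain. Forwarding only hits could throw away your answer: an isolated domain of a dimeric receptor can be blank as bait and as prey while keeping near-intact affinity on a sensor surface. An empty hit list therefore wouldn't establish a multi-domain site.

Plan the session this way:

1. Keep the receptor pieces on the chip, biotinylated and captured on streptavidin in separate cells.
2. Match them in moles to a tag-only reference of about 150 response units, using target = 150 × piece mass / tag mass.
3. Pass newly gel-filtered partner over them at 0.4 to 40 µM, waiting for plateaus. Regenerate each time and check that duplicates agree.
4. Fit the reference-corrected response R at each concentration C to R = Rmax × C / (KD + C), where Rmax is the ceiling.

Keep a spare slot for fixing the assay if the ectodomain fails. If only the domains fail, use it for denser surfaces, and assess folding before turning to pairs or dimers. Assign the site to the smallest piece whose affinity approaches the ectodomain's, whatever its plate score.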